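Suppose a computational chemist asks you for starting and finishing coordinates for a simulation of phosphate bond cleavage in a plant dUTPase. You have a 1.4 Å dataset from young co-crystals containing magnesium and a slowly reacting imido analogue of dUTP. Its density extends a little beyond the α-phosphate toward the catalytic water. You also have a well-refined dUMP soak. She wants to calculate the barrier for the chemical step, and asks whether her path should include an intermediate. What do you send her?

It is tempting to send the soak as the endpoint. However, in-line attack turns the phosphorus inside out and leaves the incoming oxygen on the attack axis, whereas added dUMP can settle with that position empty. Her path would then include a relaxation as well as the chemistry. Worse, a mixture built with that pose could leave a peak beside phosphorus, and you might report an intermediate that isn't there.

The decisive move is to let the co-crystals make your reference. First, grow them exactly as before and leave them alone. Do not top up the analogue, because that can keep substrate in the site.

Second, estimate the wait from drop assays or phosphorus-31 NMR. For a first-order rate constant k, 95% conversion takes about 3/k. Collect several ages, since the lattice may change the rate.

Third, demonstrate completion independently. Omit maps should show a clear monophosphate and no β- or γ-phosphate. Check phosphorus anomalous differences if you can measure them. Don't discard a crystal because its magnesium has vanished too, since the pose can outlast both metal and leaving group.

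Fourth, start from a ligand-free model, build the phosphate into omit density, and confirm it in several crystals.

Fifth, overlay this structure and the soak on the young crystal. Which puts an oxygen in the extra density, opposite the breaking bond?

Sixth, refine tetrahedral substrate at q and tetrahedral aged product at 1 − q, estimating q from the leaving group if it departs after cleavage. A mixture predicts weak leaving-group density, inflated B-factors there at full occupancy, and a fading attacking water. Look for these, because a pentacovalent model may fit equally well.

If the mixture holds, send her its two components and say that the map requires no intermediate. This behaviour is known from just one enzyme, and your product may relax or escape before collection. If your two references agree, either will do.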